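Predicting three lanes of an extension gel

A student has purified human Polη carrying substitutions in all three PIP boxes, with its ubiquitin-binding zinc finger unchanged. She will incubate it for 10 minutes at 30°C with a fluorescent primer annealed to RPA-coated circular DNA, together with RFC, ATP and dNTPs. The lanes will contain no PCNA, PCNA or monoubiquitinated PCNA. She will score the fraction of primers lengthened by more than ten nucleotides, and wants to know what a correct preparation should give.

Each lane sums extension from unloaded and clamp-loaded primers. Let f be the loaded share, and a their extension relative to unloaded primers. Dividing by the no-PCNA lane gives approximately R = 1 − f + fa.

Expecting no change assumes a = 1. However, loading apparently obstructs the primer end, and the zinc finger cannot help without a PIP box. Thus a < 1, and R < 1 for both clamps.

Accept that pattern if basal activity is normal and wild type is stimulated. The mechanism is inferred; omitting RFC should return R to one.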